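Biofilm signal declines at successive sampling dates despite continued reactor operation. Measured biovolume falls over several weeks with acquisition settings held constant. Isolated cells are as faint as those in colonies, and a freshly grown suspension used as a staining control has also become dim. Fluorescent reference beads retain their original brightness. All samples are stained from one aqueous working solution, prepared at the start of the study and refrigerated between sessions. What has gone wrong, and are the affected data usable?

The working stain has almost certainly deteriorated. Stable beads clear the microscope, faint isolated cells argue against poor penetration, and the dim fresh control points away from a biological change. Dilute aqueous dyes can degrade or adsorb to the container even when refrigerated, leaving fewer voxels above threshold.

The affected biovolumes are not usable as evidence of biomass loss, although some information may be recoverable.

1. Confirm the cause by staining halves of one suspension with old and freshly diluted dye. If both are dim, try a new stock vial and fresh buffer.

2. Plot control intensity, or isolated cell intensity, against date. Early sessions before the decline are probably sound.

3. Where cells remain clearly above background, resegment the whole series with one automatic method, such as Otsu, and validate it on matched biofilms stained with old and fresh dye. Report these results as semiquantitative.

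4. Exclude sessions where cells merge into the background, since rescaling cannot recover undetected cells. Restain archived samples if available, or repeat the essential time points.

From now on, store concentrated stock in small, dark aliquots as the supplier directs, usually at −20 °C for dyes in DMSO, and dilute it in polypropylene on the day. Image the staining control first, so that a weak batch is caught before you use any reactor samples.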